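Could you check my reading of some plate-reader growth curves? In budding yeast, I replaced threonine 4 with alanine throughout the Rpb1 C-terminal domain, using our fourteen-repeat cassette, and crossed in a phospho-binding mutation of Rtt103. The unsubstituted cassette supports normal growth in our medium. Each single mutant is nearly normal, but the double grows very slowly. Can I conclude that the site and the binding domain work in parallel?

Not yet. The native domain has about 26 repeats, so your slow strain carries a third mutation, the truncation. A long array can buffer two defects in one pathway, and shortening it can make them strongly synergistic. A healthy cassette control cannot exclude this, nor could finding that the threonine mutant grows equally well at both lengths.

Synthesize a native-length domain with every repeat substituted and install it at RPB1. Grow independent isolates of all eight combinations of length, threonine and Rtt103 genotype. The unsubstituted cassette with mutant Rtt103 will show whether truncation alone drives the interaction.

Divide each growth rate by that of the control with the same repeat number. If the singles have relative rates u and v, independence predicts uv for the double, while epistasis predicts about the smaller of the two. Report intervals, since mild defects put these predictions close together.

Let the native-length double decide. Epistasis there supports a shared pathway. Persistent synergy makes parallel roles more plausible, although partial-function alleles in one pathway can also synergize. This reversal is documented for just one protein pair, so only the rebuilt strains can tell you whether it affects yours.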